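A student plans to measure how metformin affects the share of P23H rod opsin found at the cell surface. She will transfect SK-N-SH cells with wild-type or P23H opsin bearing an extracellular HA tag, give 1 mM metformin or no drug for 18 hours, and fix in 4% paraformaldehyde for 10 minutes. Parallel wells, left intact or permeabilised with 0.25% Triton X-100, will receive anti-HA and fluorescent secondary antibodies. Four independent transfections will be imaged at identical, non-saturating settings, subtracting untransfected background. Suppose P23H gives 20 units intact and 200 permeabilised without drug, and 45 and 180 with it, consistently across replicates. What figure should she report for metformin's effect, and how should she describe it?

Intact wells report surface opsin, and permeabilised wells report surface plus internal opsin, so their ratio estimates the surface share. Without drug this is 20/200, or 10%. With metformin it is 45/180, or 25%. Surface signal rose 2.25-fold while the total fell by 10%, so the change cannot be explained by the cells simply containing more opsin.

Paraformaldehyde can make some cells slightly leaky, which might let antibody reach internal opsin in the intact wells. However, the untreated wells limit that leak to about a tenth of the total signal, even if none of their opsin were at the surface. Both groups receive the same brief fixation and have similar internal pools, so leakage would add a similar amount to each and make the fold change smaller. To create the effect, metformin would have to make fixed cells much leakier, and nothing here suggests that it does.

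She should calculate the ratio within each transfection, give the mean and confidence interval across the four, and show wild-type alongside for scale.

**Metformin (1 mM, 18 hours) increased the estimated share of P23H opsin at the cell surface 2.5-fold, from 10% to 25%, a rise of 15 percentage points, with little change in total opsin.**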